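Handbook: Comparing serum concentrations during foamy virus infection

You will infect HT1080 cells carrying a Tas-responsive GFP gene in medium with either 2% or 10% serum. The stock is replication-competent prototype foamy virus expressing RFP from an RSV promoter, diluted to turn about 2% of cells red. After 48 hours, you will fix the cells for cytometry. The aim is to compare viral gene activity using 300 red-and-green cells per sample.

1. Take the green share of red cells, p, from a pilot, or assume 0.1. Although HT1080 cells are permissive, only about a tenth of RSV-marked cells are green at two days. High overlap is expected with RFP linked to Tas.
2. Divide the target count by the red fraction times p. Acquire 300/(0.02 × 0.1) = 150,000 cells, because budgeting for half to be green leaves you fivefold short.
3. Record both RFP titer and green share for each medium, since titer alone can understate inhibition with this marker.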